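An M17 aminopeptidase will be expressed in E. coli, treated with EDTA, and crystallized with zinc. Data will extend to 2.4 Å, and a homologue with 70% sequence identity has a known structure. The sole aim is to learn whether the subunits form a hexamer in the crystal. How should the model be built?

Model answer: Phasing might seem the obstacle, but so close a homologue should make molecular replacement straightforward. Building zinc does impose an unmeasured identity, and fitted quantities soak up errors in imposed ones. An electron's hopping rate, for instance, is probably overestimated when its spectrum is fitted with too broad a preset line width.

Here, host manganese could persist at both sites despite the treatment, lowering the apparent zinc occupancy. Any claim about the metal would need fluorescence and measurements either side of the zinc edge.

The error matters, however, only if it reaches the quantity sought. Five electrons per site can shift a local occupancy or B-factor, but cannot rearrange whole subunits in the map.

Collect one ordinary dataset, solve it by molecular replacement, and refine with zinc as a placeholder. Then apply the crystal symmetry and inspect the buried interfaces to see whether six subunits form a closed assembly.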